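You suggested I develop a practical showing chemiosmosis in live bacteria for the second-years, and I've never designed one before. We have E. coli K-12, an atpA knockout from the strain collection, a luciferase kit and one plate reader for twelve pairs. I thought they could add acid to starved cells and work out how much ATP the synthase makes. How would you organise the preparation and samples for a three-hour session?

Your idea should work, but have students estimate synthase-dependent ATP, since the knockout also differs metabolically. I'd prepare the cells for them.

1. Pilot everything two weeks ahead, starting with a jump from pH 8 to about 3. Establish the acid volume, sampling time and extraction method, and freeze spare extracts as insurance. Give each starved strain a separate 5 mM glucose pulse, since a flat knockout might be unable to make ATP by any route. If available, also pilot an Fo knockout (atpE), which may tolerate starvation better but still respond to acid.
2. Grow both strains overnight in LB with glucose. That morning, wash and starve them for about two hours in weak pH 8 buffer, then match them at an OD600 of 1. Starve longer if the pilot shows high baseline ATP, provided the glucose response survives.
3. Spend 30 minutes on the briefing and predictions.
4. Allow 50 minutes for eight samples per pair: both strains, before and about 30 seconds after adding acid or buffer. Stop each in cold TCA at 1% final, then dilute twentyfold in Tris-acetate at pH 7.8 to protect the luciferase.
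5. Allow 50 minutes for reading three plates, each holding four pairs' duplicates plus blanks and 0.1 to 1,000 nM ATP standards in matching solution. Use white plates, and have a demonstrator add luciferase just before reading.
6. Use the remaining 50 minutes to subtract the buffer response, compare strains and pool results. Only calculate the synthase's share if the knockout responds normally to glucose.

Have a demonstrator run the glucose controls, plus a wild-type sample treated with CCCP to show that the gradient matters, and let students rehearse the timing with water.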